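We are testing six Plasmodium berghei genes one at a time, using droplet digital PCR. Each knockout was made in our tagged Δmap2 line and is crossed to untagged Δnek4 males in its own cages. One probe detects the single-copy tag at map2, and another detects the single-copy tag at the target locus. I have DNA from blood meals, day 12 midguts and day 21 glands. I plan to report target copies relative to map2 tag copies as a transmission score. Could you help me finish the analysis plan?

That score could make a harmless knockout appear to improve transmission, because its denominator can shrink. The Δmap2 tag is steady in blood but tends to be underrepresented and variable in oocysts and sporozoites, possibly through defective sporozoite development. Digital PCR will register this just as sequencing does. Your ratio would also miss the loss of whole oocysts, which removes both tags together.

1. Use the two probes to assess the parent line. Calculate background copies / (background copies + target copies) for each cage and stage, including a control cross with the second tag at a neutral, unlinked locus.
2. Expect 50%, and take the blood replicates as your guide to scatter. The size of the Δmap2 effect is poorly established, so measure it yourself.
3. If mosquito values are low or unstable, hold your conclusions as provisional and rebuild in Δhap2, piloting that line through to the glands.
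4. Score transmission by oocysts and gland sporozoites per mosquito against the control cross, remembering that the male's intact allele can mask defects after fertilization.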